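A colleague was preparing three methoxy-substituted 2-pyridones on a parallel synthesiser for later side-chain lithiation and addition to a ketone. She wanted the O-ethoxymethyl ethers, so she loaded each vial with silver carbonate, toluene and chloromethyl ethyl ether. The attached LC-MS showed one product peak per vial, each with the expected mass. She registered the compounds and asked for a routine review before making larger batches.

Take a carbon NMR spectrum of each product before making more. The ethoxymethyl acetal carbon appears near 91 ppm on oxygen and is expected at 71–78 ppm on nitrogen. Mass cannot distinguish these isomers. Although silver favours oxygen with ordinary alkyl halides, this reagent can give exclusively N-alkylation, so these clean peaks are probably the wrong compounds.

If so, repeat one vial without silver. Use dry DMF at 0.3 M, 2 equivalents of diisopropylethylamine and 3 equivalents of chloromethyl ethyl ether, containing the latter as a volatile carcinogen. After about 3 hours at room temperature, add water, extract with ethyl acetate, measure the crude ratio by NMR and separate on silica. Roughly 4:1 in favour of oxygen is a reasonable hope, but the evidence is narrow, so check all three substrates individually.

Do not carry the N-isomers forward just because they would deprotect to the same pyridones. They can give the usual anion colour with LDA and still fail to add to the ketone.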